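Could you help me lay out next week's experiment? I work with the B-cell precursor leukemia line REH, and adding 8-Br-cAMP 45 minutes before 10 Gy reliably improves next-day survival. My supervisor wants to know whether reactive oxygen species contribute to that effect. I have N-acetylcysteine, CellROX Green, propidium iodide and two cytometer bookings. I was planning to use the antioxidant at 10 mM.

Your N-acetylcysteine (NAC) plan is suitable. The agonists that turn lethal with NAC in these cells are 8-CPT-cAMP and its EPAC-selective relative, 8-pCPT-2′-O-Me-cAMP. With those, drug-induced apoptosis can pass for a loss of protection. You are using 8-Br-cAMP, which does not behave that way, so keep the reagents you have.

1. Plate cells at 4 × 10⁵ per mL for vehicle, NAC, 8-Br-cAMP and both drugs. Prepare one set for irradiation and one to leave unexposed, with enough cells for both readouts.
2. Add fresh, pH-adjusted NAC to 10 mM in the appropriate wells and incubate for an hour.
3. Add your established dose of 8-Br-cAMP, wait your usual 45 minutes, and give the first set 10 Gy.
4. Use your first booking to measure CellROX Green two hours later. Bring control cells exposed to 25–50 μM hydrogen peroxide for 30 minutes, with and without NAC. You also need to see NAC lower the signal in the irradiated agonist wells.
5. Use the second booking for propidium iodide at 24 hours. As in any drug combination experiment, begin by confirming that the unexposed wells, including those with both drugs, are healthy.
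6. Convert each treatment's result to radiation-specific killing, which is 1 − (irradiated viability / matched unirradiated viability). This accounts for ordinary differences in baseline survival.
7. Work out how much 8-Br-cAMP reduces killing relative to vehicle, and how much both drugs reduce it relative to NAC alone. Repeat on separate days.

If NAC lowers ROS and shrinks the benefit, you can take that as evidence that ROS contribute, then confirm it with another compatible antioxidant. If ROS drop and the benefit remains, tell your supervisor that the result argues against a requirement for them.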